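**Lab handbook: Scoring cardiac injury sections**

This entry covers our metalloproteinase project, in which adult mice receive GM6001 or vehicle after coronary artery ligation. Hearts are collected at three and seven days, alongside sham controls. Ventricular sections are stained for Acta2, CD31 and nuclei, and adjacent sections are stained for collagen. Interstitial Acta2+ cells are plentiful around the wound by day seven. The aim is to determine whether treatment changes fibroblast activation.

Count interstitial Acta2+ cells as the usual measure of activated myofibroblasts. That reading fails in resected adult zebrafish hearts, where fibroblasts induce postnb and fn1a/b without detectable acta2 induction, and the extra Acta2+ cells under GM6001 lack a col1a2 reporter. There, even "myofibroblast-like" is unjustified. These sections come from adult mice, whose cardiac fibroblasts do induce Acta2 after injury, so standard scoring applies.

1. Code the slides and keep imaging settings constant. This prevents expectations or exposure differences from creating a treatment effect.
2. Check the arterial smooth muscle and a section stained without primary antibody. The first confirms that Acta2 staining worked, and the second shows background, which can be high in dead tissue.
3. Outline the infarct, border and remote zones at matched ventricular levels. Activation varies with distance from the injury, so each zone needs its own count.
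4. Sample fields systematically within each zone. Choosing the brightest patches would inflate the result.
5. Exclude Acta2+ cells in the walls of CD31+ vessels. Mural cells can express Acta2 regardless of fibroblast activation.
6. Count the remaining nucleated Acta2+ cells and divide by the tissue area examined. Cells per square millimetre can be compared across wounds of different sizes.
7. Average the fields to obtain one value per zone per mouse. Fields from the same heart are not independent replicates.
8. Compare drug with vehicle at each time, using shams as the baseline. Myofibroblast numbers change quickly during the first week, so pooling days can hide an effect.
9. Report myofibroblast density as the activation readout, with collagen area alongside it. Collagen is a separate outcome because it reflects both deposition and breakdown, and the inhibitor can alter breakdown directly.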